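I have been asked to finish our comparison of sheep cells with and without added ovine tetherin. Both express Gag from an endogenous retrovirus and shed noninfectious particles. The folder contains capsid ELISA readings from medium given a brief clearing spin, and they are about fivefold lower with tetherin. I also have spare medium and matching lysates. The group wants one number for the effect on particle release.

I should pellet the particles and take my number from the pellets. The ELISA sees capsid whether or not it is inside a particle, while tetherin may leave free capsid untouched. Once particles become scarce, most of the signal could be antigen that will never sediment. That bias would repeat in every replicate, even with equal expression.

The difference could be large. For HIV-1 p24, a five- to eightfold change in medium can correspond to something like twenty- to fortyfold in particles. The evidence is inconsistent across labs, and I cannot assume it carries over to sheep cells. Here is how I will find out.

1. I will set aside an aliquot of each cleared medium, then spin equal volumes at 23,000 g for three hours. Ultracentrifugation through 20% sucrose is an alternative that reduces soluble carryover.
2. I will assay input, pellet and leftover liquid, multiplying each concentration by its volume. The two fractions must account for the input, because losing the tiny tetherin pellet would inflate my answer.
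3. For each condition, I will calculate f as pellet antigen divided by input antigen.
4. I will calculate the control-to-tetherin pellet ratio, which equals the medium ratio × f(control) / f(tetherin), and then adjust for lysate Gag.
5. I will blot serial dilutions of the control pellet to find which matches the tetherin capsid band. I will also compare processing, since the kit may read uncleaved Gag poorly.

If the two fractions prove similar, the existing ratio will do. Either way, translating antigen into particle counts assumes comparable Gag per particle.

Until then, I will tell the group that supernatant capsid fell fivefold and that the particle effect is probably at least that large, possibly several times larger. I will not quote a percentage of particles retained.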